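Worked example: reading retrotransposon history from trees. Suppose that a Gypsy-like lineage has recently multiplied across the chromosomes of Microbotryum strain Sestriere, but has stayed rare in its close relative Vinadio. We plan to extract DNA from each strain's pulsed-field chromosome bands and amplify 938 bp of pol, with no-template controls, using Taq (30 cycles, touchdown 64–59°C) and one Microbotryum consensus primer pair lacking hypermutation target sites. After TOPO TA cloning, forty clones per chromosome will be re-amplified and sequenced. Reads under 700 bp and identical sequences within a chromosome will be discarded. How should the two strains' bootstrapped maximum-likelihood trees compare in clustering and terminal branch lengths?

A single primer pair could favour some variants, but these close relatives share the same primers and conditions, and the primers avoid hypermutation targets. To mimic an expansion, amplification would have to miss an abundant lineage on every Vinadio chromosome while recovering it throughout Sestriere, which is unlikely.

Sestriere's tree should therefore contain a large cluster with short terminal branches, because new copies have had little time to diverge. That cluster should mix sequences from many chromosomes, as expected from transposition. Its stem may have strong bootstrap support, while branching within it remains poorly resolved. Vinadio should have few members of this lineage, with its mostly older copies separated by longer branches.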